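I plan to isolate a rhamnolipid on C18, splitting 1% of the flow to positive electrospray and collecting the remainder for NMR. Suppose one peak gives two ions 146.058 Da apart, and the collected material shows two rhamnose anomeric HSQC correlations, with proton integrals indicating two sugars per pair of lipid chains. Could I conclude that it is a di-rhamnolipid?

Best answer: Two related ions under one peak raise the question of whether the measurement made one from the other. Energetic detection can remove pieces of molecules or attach new ones. Mono-rhamnolipids, for instance, can give weak di-rhamnolipid ions, probably by acquiring rhamnose in the source, so the heavier ion isn't automatically the parent.

But a molecule has to enter the source for that to happen, and everything in your NMR tube will have bypassed it. Both sugars would have been there already.

So yes, assign the main component as a di-rhamnolipid. Report the two anomeric correlations and their proton integrals, and use MS/MS to assign the chains as usual.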